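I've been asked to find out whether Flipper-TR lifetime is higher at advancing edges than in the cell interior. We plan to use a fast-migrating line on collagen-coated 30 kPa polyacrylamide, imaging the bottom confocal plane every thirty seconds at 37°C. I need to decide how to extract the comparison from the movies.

I'll be measuring at a border, where adjoining material can be counted with the target and lend it a false signal. On glass, this probably explains the 1–2 µm rim of high lifetime that survives actin arrest: the slice catches upturned free membrane, which reads about 0.25 ns above adhered membrane.

But mixing only shifts a result if the two ingredients differ. These cells will be on polyacrylamide, where that top-bottom difference isn't evident from 0.1 to 50 kPa, although stiffer gels still support lateral gradients. Ours falls within that range.

I'll make the ordinary comparison, then. I'll pick sectors advancing faster than 0.2 µm/min, average an edge band, subtract the interior value, and report one difference per cell.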